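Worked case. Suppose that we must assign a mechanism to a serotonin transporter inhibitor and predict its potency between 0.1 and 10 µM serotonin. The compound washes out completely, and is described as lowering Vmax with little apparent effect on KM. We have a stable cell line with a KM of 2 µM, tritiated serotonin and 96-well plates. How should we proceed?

Lost capacity might suggest permanent inactivation, but complete washout excludes that. Notice instead that the prediction must stretch from near rest to near saturation. Across such a range a protein's mixture of conformations changes, and the potency of any conformation-selective ligand follows it.

Here, serotonin drives transporters inward faster than they return. An inhibitor partial to that state can gain about threefold in potency, with its KM decrease buried in fitting error. Adopting one IC50 from a dilute assay would then underpredict inhibition at the top of the range.

The Vmax and KM description thus cannot establish constant potency, and we must measure IC50 at both ends before naming a mechanism. We run parallel inhibition curves at 0.1, 2 and 10 µM serotonin, using linear uptake and a common preincubation. We then fit 1/IC50 = (1 − θ)/Kic + θ/Kiu, where θ = [S]/(KM + [S]). Kic describes the resting transporter and Kiu the saturated one. A Kiu convincingly below Kic identifies an uncompetitive component, and the fit supplies IC50 at each intervening serotonin concentration.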